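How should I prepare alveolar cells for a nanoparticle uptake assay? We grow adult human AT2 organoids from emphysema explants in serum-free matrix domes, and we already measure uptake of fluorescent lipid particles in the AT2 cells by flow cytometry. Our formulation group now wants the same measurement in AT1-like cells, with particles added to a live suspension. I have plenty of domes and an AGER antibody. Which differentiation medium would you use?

**Best answer:** Each usable event in your assay comes from a cell that differentiated, survived digestion and still takes up particles. The familiar recipe, withdrawing Wnt activators and growth factors while inhibiting LATS, induces markers strongly. However, adult organoids can become compact, vacuolated and hard to separate intact, so apparent uptake could reflect injury.

AGER induction does not need withdrawal. Expand for about ten days, then **add the LATS inhibitor to complete expansion medium**, keeping CHIR99021, growth factors and your usual inhibitors. Try 10 µM TRULI for seven days, feeding every two to three days.

Digest in TrypLE at 37°C, pipetting and inspecting every four minutes until most cells are single. This can take thirty minutes. Quench in 10 mL of cold wash medium and spin at 400 × g for five minutes.

Gate on AGER, because AT2 cells remain, and regard the positive cells as largely transitional. The viability gain is unquantified, so count live AGER-positive singlets from spare emphysema domes first, and compare with stained intact organoids to check for cell or epitope loss.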